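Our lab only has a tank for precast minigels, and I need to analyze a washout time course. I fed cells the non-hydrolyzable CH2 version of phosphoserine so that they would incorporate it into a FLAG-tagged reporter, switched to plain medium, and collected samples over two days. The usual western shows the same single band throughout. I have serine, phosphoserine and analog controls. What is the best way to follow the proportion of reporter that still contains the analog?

Stop the run early, using a precast Phos-tag gel. Find the minimum time at which your analog control forms a crisp, separate band, and let the serine and phosphoserine controls stay merged. You might predict an in-between band from the pKa, but the analog can be much the slowest, and waiting for the other two to split can leave it too diffuse to measure. Transfer the full resolving gel, then plot top / (top + bottom) intensity against washout time. Little is known about how this carries across gel chemistries, so confirm the positions with your controls.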